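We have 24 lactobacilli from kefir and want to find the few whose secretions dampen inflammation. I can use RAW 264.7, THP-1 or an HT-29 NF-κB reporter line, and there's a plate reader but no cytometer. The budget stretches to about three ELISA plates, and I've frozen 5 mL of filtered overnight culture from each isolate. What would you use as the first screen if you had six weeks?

I'd screen on LPS-stimulated RAW 264.7 cells and measure nitrite with the Griess assay. It costs very little and saves your ELISAs for confirmation.

- In weeks 1 and 2, thaw the filtrates once, neutralise, refilter and aliquot. Test uninoculated, pH-matched broth in twofold steps from 5% to below 0.1% for the full exposure, since MRS itself can alter the response and harms some lines at a few percent. Stay at doses that leave about 90% viability or more, because a matched control cannot correct for badly damaged cells.
- In weeks 3 and 4, screen all 24 at two doses, in triplicate, on two days. Seed 50,000 cells per well in 96-well plates overnight, pretreat for an hour, then add 100 ng/mL LPS for 24 hours. Read Griess at 540 nm and run resazurin on the remaining cells, because toxicity mimics suppression.
- In weeks 5 and 6, retest the best four or five from fresh cultures. Use one ELISA plate for TNF and one for IL-6, keeping the third for repeats.

Include untreated cells, LPS alone, LPS with dexamethasone, and filtrates without LPS. Rank isolates against LPS plus neutralised, lactate-matched broth, looking for a repeatable drop of about 30% or more with viability above 85%. Freeze spare cell medium from every run.

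Start with the TNF-stimulated HT-29 reporter instead if your question is specifically epithelial and you already have its detection reagents. THP-1 is best kept for confirming hits in human cells. Repeat the broth titration for either, as tolerance varies widely between lines.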